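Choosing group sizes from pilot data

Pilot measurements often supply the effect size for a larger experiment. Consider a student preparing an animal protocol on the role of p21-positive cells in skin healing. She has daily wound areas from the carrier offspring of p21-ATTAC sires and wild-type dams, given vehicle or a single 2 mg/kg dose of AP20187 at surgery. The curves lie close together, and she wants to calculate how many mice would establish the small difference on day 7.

Any such calculation assumes that ablation worked. These mice are heterozygous, and this dose may require two transgene copies, so she risks enlarging a failed depletion. She should first repeat the pilot in confirmed homozygotes, still dosing at wounding. Because stored mRNA produces p21 in about 90 minutes and the cells act early, the endpoint belongs within days 1–3. The new difference d and standard deviation s give roughly 16s²/d² mice per group for 80% power at 5% significance. Results vary across laboratories, so she should first verify dermal depletion by 24-hour p21 immunostaining.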